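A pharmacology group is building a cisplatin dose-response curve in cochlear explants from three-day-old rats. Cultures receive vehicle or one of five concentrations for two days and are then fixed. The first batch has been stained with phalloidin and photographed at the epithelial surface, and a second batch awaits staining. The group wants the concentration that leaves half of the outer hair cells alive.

A hair bundle can outlast the cell that made it. Cisplatin can decapitate hair cells, leaving actin-rich tops that still bind phalloidin although no body lies below.

Suppose a field holds B bundles, of which a fraction d lack bodies. It then holds B × (1 − d) intact cells. Dividing treated by control gives:

Intact survival = bundle-based survival × (1 − d treated) / (1 − d control).

Whenever treatment raises d, surface counts make the drug look milder. If d were 0.08 against zero in controls, an apparent 50% would really be 46%.

Surface photographs cannot supply d, so label the second batch with both phalloidin and anti-myosin VIIa. Collect stacks over equal lengths at matched cochlear positions, and follow each bundle down through single planes, accepting it only if it joins a labeled body. Fit the curve to 100 × mean treated intact count / mean control intact count.

Expect a modest correction, but measure d at every concentration. The rough figure of 7% for newborn mouse tissue may not hold in rats or across doses.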